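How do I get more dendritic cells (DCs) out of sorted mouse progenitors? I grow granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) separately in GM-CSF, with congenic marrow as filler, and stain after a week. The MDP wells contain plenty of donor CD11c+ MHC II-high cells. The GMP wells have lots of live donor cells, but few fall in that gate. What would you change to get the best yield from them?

Most people would add more GM-CSF or wait another couple of days. Neither closes the gap, because the progenitor sets the pace: DCs from MDPs peak by roughly day 7, while those from GMPs peak only after two weeks. Give your GMPs three weeks, swapping half the medium for fresh GM-CSF medium every three to four days, and collect around days 16–21. Expect mainly CD32b+ DCs. This timing is based on a single lab's cultures, so check it by comparing absolute donor DC numbers on days 7, 14, 17 and 21.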